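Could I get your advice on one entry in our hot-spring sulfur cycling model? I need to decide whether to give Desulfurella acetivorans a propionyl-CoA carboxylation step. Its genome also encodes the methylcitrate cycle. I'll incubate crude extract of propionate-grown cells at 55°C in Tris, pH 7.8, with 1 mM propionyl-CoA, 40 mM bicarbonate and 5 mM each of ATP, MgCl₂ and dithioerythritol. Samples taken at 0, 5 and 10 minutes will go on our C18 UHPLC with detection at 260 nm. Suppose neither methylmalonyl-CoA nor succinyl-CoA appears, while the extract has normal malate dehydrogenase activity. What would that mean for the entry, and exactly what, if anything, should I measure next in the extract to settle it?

The chromatogram records CoA thioesters that survive until injection, whereas the model entry concerns carbon fixed onto propionyl-CoA. The two agree only if the products accumulate.

The reaction conditions are reasonable. Bicarbonate is plentiful, MgATP is supplied, and 55°C suits the organism. Tris adjusted at room temperature would fall to about pH 7, which is unlikely to abolish activity. Normal malate dehydrogenase excludes a generally dead extract, although it says little about a multisubunit biotin enzyme. The methylcitrate genes make carboxylation dispensable without showing that it is absent, and that cycle should consume little propionyl-CoA without added oxaloacetate.

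Product survival is the weak link. In crude extract, epimerase and mutase can convert methylmalonyl-CoA to succinyl-CoA, which is labile in warm, thiol-containing buffer. Thioesterases, CoA transferase or succinyl-CoA synthetase can remove it faster still. The resulting succinate, like free methylmalonate, is effectively invisible at 260 nm. An active pathway could therefore leave neither expected peak. Propionyl-CoA loss or free CoA formation would not resolve this, because simple hydrolysis gives both, and ADP formation would be obscured by ATPases.

Carbon from bicarbonate, however, remains in the product through rearrangement and hydrolysis. Labelled methylmalonyl-CoA, succinyl-CoA and their free acids all survive acidification and drying as nonvolatile radioactivity, while unused bicarbonate escapes. Background fixation is accounted for by omitting propionyl-CoA, and omitting ATP tests whether the signal belongs to an ATP-driven carboxylase.

Leave the entry unresolved, since product turnover is a real, though unproven, false-negative risk. Measure ¹⁴C-bicarbonate incorporation into acid-stable products in the same mixture at 0, 5 and 10 minutes, with controls lacking propionyl-CoA and lacking ATP. Include the step if fixation rises with time and requires both. Otherwise omit it, with reasonable confidence for these growth conditions.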